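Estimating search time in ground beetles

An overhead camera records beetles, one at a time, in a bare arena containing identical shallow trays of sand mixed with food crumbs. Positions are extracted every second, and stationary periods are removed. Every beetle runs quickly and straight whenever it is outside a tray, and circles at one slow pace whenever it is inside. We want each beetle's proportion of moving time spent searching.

Begin by counting the kinds of movement that generate the tracks, because this sets the number of states. A single search state undercounts searching when animals also wander loosely around patches and that wandering gets assigned to transit. Such tracks call for comparison with a model that adds broad search. These beetles, however, all circle at one pace within trays and run straight elsewhere. There is no intermediate movement to misplace, so the usual two states suffice.

Each second, then, a beetle occupies state s, either search or transit. It produces a step length l from a gamma density g and a turn a from a wrapped Cauchy density w centred on zero. Treating these as independent within a state gives

f(l, a | s) = g(l | s) × w(a | s).

Behaviour persists between seconds, so link successive states through a 2 × 2 transition matrix. Multiplying initial, transition and observation terms, then summing over state sequences, gives the hidden Markov likelihood. Maximise it across all beetles together so that labels are comparable, and decode each track. The required proportion is search steps divided by all moving steps.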